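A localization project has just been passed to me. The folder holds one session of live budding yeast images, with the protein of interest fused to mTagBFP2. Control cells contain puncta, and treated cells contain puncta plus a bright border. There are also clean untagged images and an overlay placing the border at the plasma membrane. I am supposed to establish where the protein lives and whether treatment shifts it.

I cannot interpret that border yet, because mTagBFP2 fusions can acquire false surface signal that comes and goes between sessions. The existing controls only tell me that it is not autofluorescence and where it lies. Tagging the opposite end would leave the same fluorophore in play. Nobody knows how frequent the artifact is, so I have to test this construct.

My priority is a GFP version matched for promoter, linker, terminus and copy number. I will run both strains in parallel, treated and untreated, on at least three days, with separate ring fractions for each day. I will call it relocalization only if GFP repeatedly responds too. A border limited to blue goes down as a probable artifact.

The puncta may still be usable. I will compare them with several organelle markers in about 30 cells in each of three replicates, counting matches that share a z-section and overlap by more than half their area. I will divide matches by total puncta, using the channel with fewer puncta if brightness differs. I want above 44% for the expected organelle and below about 5% elsewhere, counting late Golgi and early endosomes together.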